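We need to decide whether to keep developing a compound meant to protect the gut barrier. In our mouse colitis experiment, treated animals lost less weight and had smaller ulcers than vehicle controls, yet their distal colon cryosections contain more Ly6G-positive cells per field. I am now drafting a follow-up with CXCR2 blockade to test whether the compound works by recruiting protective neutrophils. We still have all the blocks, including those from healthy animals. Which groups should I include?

First establish whether neutrophils increased at all. Absorptive cells of the distal mouse colon make abundant Ly6G RNA and protein without any inflammation, unlike proximal epithelium, which makes little or none. A compound that prevents ulcers preserves these cells and could raise your count without recruiting anything. Subtracting the healthy value will fail because each group retains a different amount of epithelium.

Recut the blocks at a matched distance from the anus and label E-cadherin, neutrophil elastase and nuclei. Set aside E-cadherin-positive cells, then count the elastase-positive cells that remain, checking a subset for lobed or ring-shaped nuclei. Resolve neutrophils inside epithelium or crypt abscesses by eye. Express each animal's total per millimetre of muscularis mucosae so that swelling does not distort the comparison.

The procedure has not been formally validated, so confirm that healthy distal tissue scores close to zero. Add Ly6G to adjacent sections to see how much of your original signal was epithelial.

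Design the blockade experiment only if the neutrophil excess survives this recount. If it disappears, those Ly6G counts give no reason to pursue recruitment or to drop the compound.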